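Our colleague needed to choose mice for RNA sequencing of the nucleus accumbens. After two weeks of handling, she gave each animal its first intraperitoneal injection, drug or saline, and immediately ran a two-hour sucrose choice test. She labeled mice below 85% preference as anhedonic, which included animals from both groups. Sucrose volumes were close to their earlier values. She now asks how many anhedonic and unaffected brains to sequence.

Review: Do not collect tissue using these labels. If preference fell while sucrose held steady, water drinking rose, which a first injection can cause even in handled mice. The sequencing could end up comparing reactions to injection.

Give vehicle immediately before sessions on consecutive days, as alternate-day dosing can leave the response intact. Continue until water intake on injected days regains its uninjected range, with three sessions running as a provisional criterion. Then retest against that baseline with concurrent saline controls, and inspect both volumes before classifying any animal.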